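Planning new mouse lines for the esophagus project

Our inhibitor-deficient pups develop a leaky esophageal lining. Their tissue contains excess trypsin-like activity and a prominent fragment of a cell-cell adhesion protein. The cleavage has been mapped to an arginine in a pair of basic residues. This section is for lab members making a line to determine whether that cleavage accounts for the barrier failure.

The customary design replaces both residues, but it can yield a nearly null mouse for little additional protection.

1. Convert only the arginine preceding the cut to glutamine, because this removes its charge while roughly preserving size.

2. Use cultured cells solely to eliminate candidates. Nonfunctional proteins can still accumulate, localize and dimerize normally.

3. Blot inhibitor-deficient knock-in tissue, since culture can miss residual cutting. Alter the neighbor only if cleavage remains substantial.

4. Above all, benchmark inhibitor-sufficient homozygotes against wild-type, adhesion-null and protease-null mice for lifespan, histology and permeability. An adhesion-null phenotype makes rescue uninterpretable, while a protease-null phenotype suggests that the tissue needs some cleavage.

5. Examine rescue before the line develops its own lesions, which would obscure any benefit.

6. When rescue fails, measure substrate abundance and cross in the protease deletion. Protein can be lost uncut, and recovery without less cleavage indicates another protease effect.

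Experience with this design is limited to one protein, so step 4 is required for every new line.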